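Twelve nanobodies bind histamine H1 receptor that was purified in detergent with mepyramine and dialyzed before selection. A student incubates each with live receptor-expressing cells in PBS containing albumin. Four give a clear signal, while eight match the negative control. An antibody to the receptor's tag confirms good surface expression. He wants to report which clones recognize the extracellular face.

Can he call the eight intracellular? No. Despite the dialysis, some may be extracellular binders that need a particular ligand present, most plausibly mepyramine.

What should he run next? He should stain all twelve with vehicle, mepyramine itself, histamine, and two dissimilar antagonists, including matched receptor-negative controls. Each ligand should remain at 100 times its Kd or more through washing and acquisition.

How should he interpret the outcome? Specific staining in any condition indicates extracellular binding. Recovery rates are poorly known, and clones that remain negative stay unassigned pending tests on permeabilized cells.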